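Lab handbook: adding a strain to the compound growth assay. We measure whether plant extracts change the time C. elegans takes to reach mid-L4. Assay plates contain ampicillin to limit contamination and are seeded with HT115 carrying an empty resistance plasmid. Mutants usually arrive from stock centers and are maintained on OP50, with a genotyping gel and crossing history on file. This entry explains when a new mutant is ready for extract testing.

Accept an outcrossed line only after it matches an independent allele on pure HT115 without extract.

1. Obtain a comparable second allele, preferably a CRISPR deletion in our wild type, because it is unlikely to share background mutations. These can be almost harmless on OP50 yet severe on HT115 without RNAi, like the copper-importer mutation in RB2355. Nobody knows how common this is.
2. Establish several homozygous outcrossed lines, because linked mutations often survive crossing and the genotyping gel will not reveal them.
3. Bleach both alleles and wild type, then plate eggs on each food. Never chunk, because even 1% OP50 can conceal the defect.
4. Time three replicates of over 50 animals to mid-L4. Allow at least five days, since affected worms may need twice as long.
5. Keep lines that match the second allele. If all lag behind it, suspect linkage and consider using the second allele instead.
6. Use 10 µM copper chloride only for diagnosis. Rescue suggests copper deficiency, but routine supplementation would hide the mutation.
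7. Set the scoring time last, so that it reflects the intended genotype.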